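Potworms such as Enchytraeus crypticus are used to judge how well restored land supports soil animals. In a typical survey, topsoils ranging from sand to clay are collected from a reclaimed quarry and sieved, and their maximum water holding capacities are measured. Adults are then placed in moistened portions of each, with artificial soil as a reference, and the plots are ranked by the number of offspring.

A fair ranking requires equal matric potential, because fine pores withhold water from animals. The conventional 40–60% of capacity suits artificial soil, yet even 60% can leave a clayey soil near −1,600 hPa. Saturate samples packed as for testing, drain them to equilibrium at −40 hPa (pF 1.6) on a suction table, and find their water content by oven drying. Moisten each test soil to its own value, which may be 65–80% of capacity. This target rests on limited earthworm evidence, so confirm that potworms breed well at it in clean soils.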